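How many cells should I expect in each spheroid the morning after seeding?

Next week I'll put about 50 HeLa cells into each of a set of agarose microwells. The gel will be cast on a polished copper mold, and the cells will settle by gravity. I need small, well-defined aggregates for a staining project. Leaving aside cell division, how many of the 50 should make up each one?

Best answer: The usual reasoning is that cells can't adhere to agarose, so all 50 end up together, but that overlooks cells caught on the way down. In copper-molded wells, a tenth to a half can lodge on the sidewalls. Be prepared for aggregates founded by roughly 25 to 45 cells.

The gel probably gets damaged as it leaves the mold, and polishing doesn't guarantee clear walls. Waiting helps little, since most lodged cells are still up there after three days.

That range is too loose to use as a correction, so get your own figure. Count some test dispenses and load five or so extra wells. At about two hours and again next morning, run the focus through the whole depth of each well and tally the cells lying apart from the aggregate. Delivered cells minus that tally is your starting number. Record both numbers and when you counted.

With essentially empty walls, use the delivered count. With heavy, lasting losses, try air-formed agarose wells. For now, plan on "at most 50" and add the extra wells to next week's plate.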